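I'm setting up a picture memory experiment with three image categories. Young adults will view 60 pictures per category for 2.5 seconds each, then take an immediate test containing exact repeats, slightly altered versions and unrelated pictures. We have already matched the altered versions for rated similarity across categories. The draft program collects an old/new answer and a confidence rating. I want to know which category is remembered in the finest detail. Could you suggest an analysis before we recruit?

The usual approach counts every "new" answer to an altered picture, or lure, as a success, but that answer also occurs when the original never comes to mind. A forgettable category can therefore look precisely remembered. Neither similarity matching nor confidence ratings separate forgetting from noticing a change.

Change the test before you recruit.

1. Offer "old" for identical pictures, "similar" for those resembling a studied one, and "new" for completely new ones. Give everyone the same instructions.
2. Include unrelated pictures, or foils, in every category.
3. For each person and category, calculate P(similar | lure) − P(similar | foil). Compare categories on this primary outcome with a repeated-measures ANOVA.
4. Score recognition separately as P(old | target) − P(old | foil), where targets are exact repeats.
5. Report P(new | lure) − P(new | target) only for comparison with earlier work, because it can rank categories in the opposite order.

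If a category scores poorly, see where its lure responses went. Extra "old" answers suggest confusion with the original, while extra "new" answers suggest failure to retrieve it.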